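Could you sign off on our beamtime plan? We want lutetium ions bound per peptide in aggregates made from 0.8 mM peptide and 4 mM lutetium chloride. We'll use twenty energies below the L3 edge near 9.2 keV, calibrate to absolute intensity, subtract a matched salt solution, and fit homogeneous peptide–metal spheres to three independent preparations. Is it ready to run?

Absorption is the usual fear with lanthanides, but your edge is comfortably above the troublesome region below about 7 keV.

What concerns me is that you measure a region's entire contents and attribute them to one occupant. The other occupants then enlarge the answer, and do so in every replicate. Calipers on a small mouse cheek tumor include the surrounding muscle in just this way, and can report a mass where there is hardly any.

With metal in fivefold excess, your aggregates probably take up salt along with the ions they bind. Subtracting a solution leaves that local enrichment untouched, so all three preparations could agree on a badly exaggerated stoichiometry.

Keep the data collection, but amend the analysis. By counting all aggregate lutetium as bound, your model can err upward by around a factor of ten. Divide the sphere among water, peptide–lutetium complex and peptide-free lutetium chloride, giving each solute its own plausible density and volume fraction. Report the ratio within the complex, and how it shifts with those bounds. Also reserve aggregates to wash and assay by ICP-OES and ultraviolet absorbance, and prefer that result if the fit is loose.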